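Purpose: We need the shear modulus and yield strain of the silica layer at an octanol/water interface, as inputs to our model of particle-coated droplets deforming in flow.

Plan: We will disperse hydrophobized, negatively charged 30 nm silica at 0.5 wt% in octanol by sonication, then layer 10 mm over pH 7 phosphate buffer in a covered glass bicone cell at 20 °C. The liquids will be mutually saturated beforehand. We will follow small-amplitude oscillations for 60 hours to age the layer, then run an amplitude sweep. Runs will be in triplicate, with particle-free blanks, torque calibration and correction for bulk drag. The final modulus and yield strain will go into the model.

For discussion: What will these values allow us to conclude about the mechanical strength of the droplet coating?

Our 10 mm of suspension holds about 40 grams of silica per square meter of interface, whereas a packed monolayer of 30 nm particles needs only about 40 milligrams. We are therefore placing roughly a thousand monolayers' worth of dense material above the surface we want to measure, and leaving it for 60 hours.

If the particles stayed separate, settling would matter little, since they would fall only tens of micrometers in octanol and diffusion would spread them out. Sonication often leaves aggregates, though, and more may form in wet octanol. Micron-sized clusters could fall millimeters in that time. If just one percent of the silica arrived this way, we would have ten monolayers' worth resting on the interface. Meanwhile, true adsorption may be weak, because the interfacial tension is low and octanol should wet hydrophobized silica well. A slowly rising modulus followed by a clear yield could then come from a growing sediment, while looking just like an aging adsorbed film.

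Our controls deal well with other problems. Mutual saturation and the cover limit dissolution and evaporation, while blanks and calibration address contamination and instrument torque. But the blanks contain nothing to settle, the drag correction assumes uniform liquids, and a sediment could reproduce nicely in triplicate. The bicone would report its torque as a surface modulus regardless. A droplet moving in flow is unlikely to keep such a deposit, so we risk substantially overestimating its stiffness and assigning it the wrong yield strain.

We cannot be sure sediment will dominate, but we are confident that this plan cannot tell it from a coating. The values would describe only whatever accumulates in this cell. Before using them, we should repeat the run with a substantially shallower octanol layer at the same concentration, recalculating the drag correction. That leaves an ample supply for adsorption but reduces what can settle. If the final modulus falls with depth, we should keep both values out of the droplet model.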